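In pooled bacterial CRISPRi screens comparing stressed with untreated cells, strong guides against highly essential genes can disappear while weak guides still reveal a phenotype. This happens in Staphylococcus aureus RN4220 with constitutive dCas9 and a dense guide library. By 9 hours, many coding-strand guides against ribosomal genes are too depleted to score, with or without drug. Template-strand guides persist, and for many ribosomal genes they raise relative fitness at high but sublethal doses of several bactericidal antibiotics. Discarding these guides as inactive can hide those hits, and using them as controls can bias the null.

Template-strand guides persist because they repress only mildly, acting as partial loss-of-function alleles. One possible explanation for their advantage under antibiotics is protection through slower metabolism or persister formation. Alternatively, slow growers may look enriched if the treated pool doubles fewer times, although the ribosomal shift appears even when both pools reach similar densities. Mild inducible knockdown of the ribosomal gene rplB improves survival at a daptomycin dose that kills most wild-type cells, so real protection occurs.

Split your counts by strand and compare initial, untreated and stressed samples. Where an essential gene's coding-strand guides fall below 10 reads in both endpoint arms, score its template-strand guides separately and label the results. Build the null from intergenic guides. A flat template-strand result is inconclusive, since repression may be too weak. A positive shift that tracks the guides' cost without stress could reflect either unequal pool doublings or real protection tied to slow growth. Test positive shifts by colony counts with and without drug on one or two strains carrying those guides, alongside a non-targeting control.

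Dosage sensitivity alone does not predict the direction of a shift, which depends on the gene and the drug. The same knockdown can protect against one antibiotic and sensitize to another. Don't assume that the ribosomal shift carries over to other strains or species, β-lactams or non-antibiotic stresses, and check first in sparse libraries or inducible-dCas9 pools.

Coding-strand guides remain right for identifying essential genes in untreated cells, where dropout is the signal. They also work for antibiotic responses where their counts hold up, including for many essential cell wall and division genes. So score with coding-strand guides by default, and where they have dropped out of both arms, analyze the template-strand guides separately before giving up on the gene.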